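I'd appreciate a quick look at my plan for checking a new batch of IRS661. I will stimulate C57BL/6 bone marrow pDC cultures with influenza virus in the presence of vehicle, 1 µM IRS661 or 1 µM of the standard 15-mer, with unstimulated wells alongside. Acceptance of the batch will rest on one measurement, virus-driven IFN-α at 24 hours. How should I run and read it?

Rejecting this design because of the 15-mer would be too hasty. That oligo does mislead when you measure IL-6, which it raises, or rely on agonist-free wells, where it also induces some IFN-α. Your sole readout is virus-driven IFN-α at 1 µM, which it barely affects, so it is a suitable control.

Run your four conditions in replicate, giving all stimulated wells the same virus dose. Confirm that virus raises IFN-α well above background. If IRS661 clearly suppresses that response relative to the 15-mer, accept the batch.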